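In broth tests of the yeast *Cryptococcus neoformans*, the antifungal compound MBX-7591 inhibits growth in host-like 5% CO2 but has little effect in air. Standard testing uses air, so it misses this activity. In CO2, the minimum inhibitory concentration (MIC) is similar to that against the mold *Aspergillus fumigatus*, which is about 2 µg/mL.

MBX-7591 lowers levels of oleic acid, a membrane fatty acid, in *A. fumigatus*, but why it needs CO2 in *C. neoformans* is unknown. CO2 may sensitize the yeast by remodeling its membrane, or it may simply stress the cells so that partial inhibition looks complete.

Test MBX-7591 against *C. neoformans* in both atmospheres. This reveals the missed activity for the cost of a second plate and a CO2 incubator.

1. Prepare two plates of twofold drug dilutions, within the compound's solubility, in RPMI 1640 with 165 mM MOPS at pH 7. Include drug-free and medium-only wells. Leave out fatty acid supplements, because oleic acid counteracts MBX-7591.
2. Inoculate both plates from one suspension to 1,000 cells/mL in 200 µL per well, and cover them with gas-permeable membranes.
3. Incubate one in air and one in 5% CO2, both at 35°C for 72 hours.
4. Read the MIC as the lowest concentration with no visible growth, against controls from the same atmosphere.

If drug-free growth is poor or the pH drifts, repeat with another isolate or pH-matched medium before deciding. Otherwise, as a rule of thumb, treat a reproducible MIC drop of at least fourfold in CO2 as real, and report both values. If the MICs agree within twofold, air is enough for that compound and isolate. Which MIC predicts success in treating cryptococcal infection isn't established.

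Whether the effect holds for every isolate, or extends to *Cryptococcus gattii*, *Candida* or MBX-7591 analogues, isn't established. Run the paired plates before accepting a negative result there. CO2 also makes *C. neoformans* more susceptible to triazole antifungals, so do the same before dropping any other promising compound against this yeast.

One atmosphere is enough for MBX-7591 against *A. fumigatus*, where CO2 makes no difference. Use standard air conditions when comparing an MIC with clinical cutoffs or quality-control ranges, because those are defined in air.

Keep *C. neoformans* on a compound's follow-up list if potency is useful in either atmosphere, and deprioritize it if both plates are negative.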